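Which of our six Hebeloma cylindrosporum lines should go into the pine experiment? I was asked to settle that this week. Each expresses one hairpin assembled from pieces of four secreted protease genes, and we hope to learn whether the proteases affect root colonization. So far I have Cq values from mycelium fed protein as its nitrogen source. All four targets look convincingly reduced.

Tables like mine get made by growing the fungus on something that induces the targets and comparing transformants with wild type. That shows silencing on that particular medium. On pine, the same constitutive hairpin might leave a protease transcript untouched, or the transcript might end up higher than normal. This is known from only a few pathogens, so our own roots will have to tell me whether it applies.

I will ask for extra seedlings and postpone the choice. After mapping when wild type induces each gene on pine, I will sample all six lines and both controls, wild type and empty vector, at early and established stages, with three biological replicates apiece.

Each protease gets its own primers, outside the cloned pieces. I will subtract the mean fungal reference Cq from its Cq, then subtract the equivalent value for wild type on pine that day. This gives ΔΔCq, and 2^(−ΔΔCq) gives relative expression if amplification is near 100% efficient. Lines advance only if all four values are low, and I will remeasure them when scoring colonization.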